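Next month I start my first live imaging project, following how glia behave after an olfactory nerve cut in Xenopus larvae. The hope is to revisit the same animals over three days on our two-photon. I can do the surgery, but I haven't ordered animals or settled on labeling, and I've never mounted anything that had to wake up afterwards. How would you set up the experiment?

I'd use albino larvae around stages 48 to 50, cutting one nerve and keeping the other as a control. Ask a Xenopus stock center now about glial reporters. The obvious choice, sox10-GFP, may label only a few round surface cells and miss the fusiform glia wrapping the axons. This may not hold everywhere, so check a few nerves against vimentin staining before committing. Otherwise, electroporate a membrane GFP plasmid two to three days ahead, which suits following individual cells but also labels non-glia.

Anesthetize in buffered 0.02% MS-222 and mount in a Sylgard well under a supported coverslip, using 1% low-melting agarose if they drift. Take 2 µm steps at 920 nm and minimal power, finishing within 20 minutes. Recover them individually in fresh tank water.

Image before cutting, then at 6, 24, 48 and 72 hours, using vessels as landmarks. Rehearse recovery on spare larvae first, and include some imaged only at the end to check for phototoxicity.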